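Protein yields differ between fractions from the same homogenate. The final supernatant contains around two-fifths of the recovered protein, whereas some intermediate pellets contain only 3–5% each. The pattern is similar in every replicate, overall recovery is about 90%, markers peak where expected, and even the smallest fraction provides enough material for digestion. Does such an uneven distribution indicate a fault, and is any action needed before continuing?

No, this is what a healthy fractionation looks like, and you can continue. The final supernatant holds the cytosol, along with some soluble protein released from organelles, so two-fifths of the total is entirely reasonable. Intermediate pellets collect a narrow range of particles and often contain only a few percent. Reproducible yields, 90% recovery and correctly placed markers are the evidence that matters, and you have all three. There is no reason to change the spins to even things out.

For digestion, take the same amount of protein from each fraction, letting the smallest set the limit. About 20 to 50 µg is comfortable for TMT, and less will do for label-free work. If the supernatant is dilute, precipitate it and redissolve it in the same buffer as the pellets so that digestion conditions match. Freeze the leftovers at −80°C in case you need a rerun.

Do keep the total yield of each fraction. Equal loading overrepresents the small pellets, which is fine for comparing profiles and assigning locations. If you later want the proportion of a protein in each fraction, multiply its signal by that fraction's share of the recovered protein, then rescale the values to sum to one.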